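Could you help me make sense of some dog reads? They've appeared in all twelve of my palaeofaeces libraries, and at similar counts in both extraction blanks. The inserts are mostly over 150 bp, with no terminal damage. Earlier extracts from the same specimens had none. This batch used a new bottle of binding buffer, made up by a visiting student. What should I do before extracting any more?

This is almost certainly modern dog contamination, and the new binding buffer is the likeliest source. Long, undamaged inserts indicate recent DNA, and similar counts in the blanks point to something added to every tube. Quarantine that bottle and make fresh buffer from unopened stocks in new disposable plasticware.

Before using more specimen, run two or three blanks with each buffer, keeping everything else the same, plus a library blank. A dog mitochondrial qPCR is the quickest readout, though shallow sequencing also works. Include an affected extract as the positive control.

If only the suspect buffer is positive, you have your answer. Ask the student which stocks and equipment they used, since these may be contaminated too. If both sets are positive, suspect another shared reagent or handling, so replace working aliquots, bleach surfaces and review gowning. A positive library blank points to library preparation instead. Resume once the blanks are clean.

The twelve libraries may still serve for other taxa if you screen against the blanks and require damage. Use the earlier extracts or fresh ones for host assignment, because these reads could make human faeces look canine.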